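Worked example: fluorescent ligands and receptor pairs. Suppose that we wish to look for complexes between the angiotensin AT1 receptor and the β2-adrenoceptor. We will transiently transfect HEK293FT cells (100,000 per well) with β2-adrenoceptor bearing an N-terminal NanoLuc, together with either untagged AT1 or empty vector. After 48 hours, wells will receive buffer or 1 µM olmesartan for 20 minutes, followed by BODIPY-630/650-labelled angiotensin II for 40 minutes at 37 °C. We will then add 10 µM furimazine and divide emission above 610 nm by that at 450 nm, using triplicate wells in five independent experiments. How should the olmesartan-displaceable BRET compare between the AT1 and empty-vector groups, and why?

Energy transfer requires the fluorophore to lie within roughly 10 nm of NanoLuc. Angiotensin II does not bind the β2-adrenoceptor, so displaceable BRET must come from ligand held on a nearby angiotensin receptor. Olmesartan at 1 µM blocks AT1, while signal from free or membrane-associated dye is largely unaffected and subtracts out. Empty-vector cells have little endogenous AT1 and therefore almost nothing to displace.

Could crowding supply that proximity without a complex? As a rough estimate, a strongly transfected cell with a million AT1 receptors over 1,000 µm² of membrane would have an occupied receptor within 10 nm of about a quarter of its donors by chance, at saturating ligand. At a tenth of that density, the figure is about 3%. Chance encounters could therefore contribute, and olmesartan would abolish their signal too. However, they also require AT1, so they push the comparison in the same direction as true complexes. They matter when naming the cause of the signal, which would require lower expression levels and an unrelated NanoLuc-tagged membrane protein at matched surface density.

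**Olmesartan-displaceable BRET should be higher with AT1 and close to zero with empty vector**, provided the receptors share membrane regions, because AT1 holds the fluorescent ligand near the donor. That difference demonstrates proximity, although this comparison alone cannot establish a specific complex.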